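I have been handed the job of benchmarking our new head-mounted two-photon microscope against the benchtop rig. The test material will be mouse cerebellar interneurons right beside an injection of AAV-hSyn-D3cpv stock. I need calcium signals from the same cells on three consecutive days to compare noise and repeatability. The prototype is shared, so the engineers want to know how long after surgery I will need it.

My instinct says three weeks, but by then I could be blaming the optics for dead cells. Expression should suffice by days 3–4, while damage may end imaging around day 6, or day 12 with mannitol beforehand. I will use mannitol and finish by day 10. Three daily sessions span two days, making day 8 my latest start. I'll request days 5–7, handle the mice before surgery, and leave three days for recovery. Since evidence for these dates is slim, I'll first follow pilot cells for axonal beading and swelling.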